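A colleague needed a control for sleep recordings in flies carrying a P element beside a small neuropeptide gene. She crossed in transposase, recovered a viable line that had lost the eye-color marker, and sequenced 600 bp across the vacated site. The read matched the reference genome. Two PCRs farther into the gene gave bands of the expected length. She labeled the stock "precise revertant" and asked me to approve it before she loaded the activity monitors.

The two products from inside the gene were sized but never sequenced. An excision chromosome with no transposon remnant can have a few bases added or missing 1–2 kb from the insertion site. Her read stops short of that distance, and her gel cannot resolve such a change. The intended control could therefore be a mutant in the very gene she studies.

Before approving it, I would ask her to amplify overlapping fragments from homozygotes, covering the promoter, the full transcript and at least 2 kb on both sides of the site. She should sequence them all alongside the parental insertion stock, her background strain and any other alleles, because the reference cannot distinguish strain variation from new damage. Any difference unique to the revertant needs an independent PCR, even if it is non-coding. If it holds up, she should choose another line.

Few such lesions have been described, so their frequency is unknown and her stock may well pass. For now, its label should say "site intact, flanks unsequenced."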